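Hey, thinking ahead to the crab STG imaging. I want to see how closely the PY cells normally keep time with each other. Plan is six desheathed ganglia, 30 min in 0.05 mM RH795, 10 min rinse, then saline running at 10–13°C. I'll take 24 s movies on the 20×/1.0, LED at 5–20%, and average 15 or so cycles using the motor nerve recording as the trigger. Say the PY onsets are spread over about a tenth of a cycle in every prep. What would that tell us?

Let's draw one pyloric cycle, roughly a second long. A tenth of that is about 100 ms, so we're asking whether anything in the method could pull the PY onsets that far apart.

We should consider the light first, because an excited membrane dye can generate reactive oxygen and alter firing, and a high-aperture objective concentrates the illumination. But RH795 is a comparatively gentle dye, we've rinsed off the excess, and we're using 24 seconds at reduced LED power in cold, flowing saline. To explain the result, that exposure would have to shift PY cells differently from one another, by a similar amount in all six ganglia. That seems unlikely, and damage is more of a concern with long or repeated exposures. We also already have the nerve recording, so we can compare period and PY burst timing before, during and after illumination at no extra cost.

Next we have the averaging. Triggering on the nerve keeps whatever is locked to the rhythm and smooths away whatever varies between cycles. Small changes in period will blur the onsets, but they won't readily give simultaneously recorded cells different mean timings. With ordinary fast imaging and the same onset criterion scaled to each cell's amplitude, 100 ms should be resolvable. A real offset also makes sense, because PY cells differ in their recovery from inhibition and their electrical coupling doesn't force exact synchrony.

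So we'd take the result at face value: PY cells are active in the same broad part of the cycle, but their average onsets are normally staggered by about a tenth of a cycle in the isolated preparation. We'd describe these as onsets of the slow depolarization, which dominates averaged somatic signals. Whether the cells keep that order on every cycle, or synchronize individual spikes, would take single-cycle recordings.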